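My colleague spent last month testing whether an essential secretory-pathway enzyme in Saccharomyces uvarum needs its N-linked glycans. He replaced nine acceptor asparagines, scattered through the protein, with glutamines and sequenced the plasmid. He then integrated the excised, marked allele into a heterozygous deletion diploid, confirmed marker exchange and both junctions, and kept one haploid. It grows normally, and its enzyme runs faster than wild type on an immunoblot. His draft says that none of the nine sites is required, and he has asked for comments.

The draft claims nine substitutions, but nothing in it demonstrates nine in the strain. The plasmid sequence verifies the starting material, and the marker and PCR tests verify location. During integration, the diploid still had an intact gene that could restore some asparagine codons through recombination or repair. A partly restored enzyme would also run faster, and it might retain the one glycan that supports growth. Such losses are possible, although their frequency is not established.

I recommend the following work, of which the first item matters most.

1. Amplify the complete gene from this haploid and from haploids of several independent transformants, and sequence across all nine sites. Look hardest near the fragment ends and far from the marker. Overlapping peaks would suggest an additional wild-type copy.
2. Return to the dissection plates and check for four viable spores with 2:2 marker segregation. A diploid whose marked spores died may hold the full mutant, so sequence its integrated allele before discarding it.
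3. Rewrite the genotype to match the reads. Any restored asparagine remains untested, and its restoration alone does not show that it is needed.
4. If restoration keeps happening, clone the complete allele with its native promoter into a centromeric vector that is maintained in this species. Transform the diploid, sporulate, and recover spores with both the deletion and the plasmid. Resequence the allele, and use the wild-type gene on the same vector as the control, since copy number varies.
5. Repeat the blot with verified strains and at least three independent samples. Divide the shifted signal by the enzyme's total signal, then normalize to wild type on the same gel. Treat mobility only as a proxy for modification.
6. Examine localization, trafficking kinetics and backgrounds with weakened protein quality control for milder defects.

If a verified strain grows normally, he can say that glycosylation at the confirmed sites is unnecessary in the conditions tested.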